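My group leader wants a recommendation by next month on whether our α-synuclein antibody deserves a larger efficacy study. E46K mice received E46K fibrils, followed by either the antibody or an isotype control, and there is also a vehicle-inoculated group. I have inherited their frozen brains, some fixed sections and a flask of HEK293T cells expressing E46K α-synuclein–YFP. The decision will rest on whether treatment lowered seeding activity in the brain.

I cannot measure a reduction unless I can see seeds in the isotype group. The cells I inherited match the inoculum, yet they could miss these brain seeds completely, possibly because the aggregates grow more slowly than the cells divide. Both arms would sit at baseline, and I might drop a useful antibody.

So I need full-length α-synuclein–YFP with E46K for compatibility and A53T for faster aggregation. There is little evidence behind that pairing, so I will check it against the inherited line using isotype brains with confirmed inclusions. Fibrils from a tube could falsely reassure me.

I will read plates at four days, divide summed aggregate fluorescence by cell count, and reference each line to its own vehicle-brain wells. I will commit to the better discriminator before comparing treatment arms.

Any apparently cleared brain gets phosphorylated α-synuclein staining and an insoluble total α-synuclein blot. For positives, I will verify that injected mass times brain fraction loaded, over well volume, is far beneath my fibril titration's detection limit. Only then can I advise on the antibody.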